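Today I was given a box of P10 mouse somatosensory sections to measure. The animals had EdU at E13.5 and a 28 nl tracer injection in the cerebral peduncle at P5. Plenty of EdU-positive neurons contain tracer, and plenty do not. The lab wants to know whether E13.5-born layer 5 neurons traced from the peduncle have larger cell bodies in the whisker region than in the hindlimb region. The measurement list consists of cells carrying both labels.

A rushed analysis of slides like these could get birth order wrong by calling untraced cells intra-telencephalic, because small peduncle injections miss the non-callosal E12.5 cohort. That question would need early callosal filling. Every cell on my list carries both EdU and tracer, however, so nothing is classified by exclusion, and the existing material will do.

I'll outline somata blind to region, average their areas by region within each mouse, and compare the paired means. I'll report the difference and its confidence interval for traced E13.5-born neurons.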